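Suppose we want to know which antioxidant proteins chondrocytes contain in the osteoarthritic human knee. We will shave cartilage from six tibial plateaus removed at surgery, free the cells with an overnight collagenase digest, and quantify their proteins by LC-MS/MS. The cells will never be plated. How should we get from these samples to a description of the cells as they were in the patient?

A quick reading would credit the joint with protein made in the digestion tube. To see why, follow one protein from surgery to lysis:

Measured amount = amount in the joint + amount made afterward − amount lost afterward.

We want the first term, but the instrument reports only the total. Living chondrocytes alter their expression during the digest, finishing with about a hundred times the HMOX1 of cells fixed at the outset. Fixing at harvest would merely preserve that change. Synthesis must therefore stop before digestion, which we can afford because mass spectrometry needs no survivors.

So hold 1.5 g of shavings in 0.1% paraformaldehyde at 4°C for 2 hours, rinse in PBS, and only then digest. Wash the released cells and lyse them in 5% SDS buffer. Expect around 7,000 quantifiable proteins.

The loss term remains. Protein might escape from fixed cells overnight, an idea still untested, so their copy numbers cannot be quoted as native. We will profile cartilage fixed first and verify the main antioxidant proteins in undigested pieces.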